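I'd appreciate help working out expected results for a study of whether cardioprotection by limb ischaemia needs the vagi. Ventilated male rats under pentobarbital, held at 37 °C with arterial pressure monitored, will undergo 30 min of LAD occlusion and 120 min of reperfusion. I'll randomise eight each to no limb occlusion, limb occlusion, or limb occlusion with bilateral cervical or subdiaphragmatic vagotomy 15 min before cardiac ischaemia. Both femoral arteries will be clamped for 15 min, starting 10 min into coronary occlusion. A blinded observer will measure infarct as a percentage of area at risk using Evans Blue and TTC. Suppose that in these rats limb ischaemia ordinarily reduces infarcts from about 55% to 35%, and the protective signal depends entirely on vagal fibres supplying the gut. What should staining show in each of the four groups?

With the LAD retied, Evans Blue marks perfused myocardium, while TTC stains surviving tissue in the risk zone red and leaves infarct pale. Both vagotomies interrupt the gut's vagal supply, so both should remove protection. Could the surgery merely mask protection by enlarging infarcts? It would have to add about 20 percentage points, which is implausible in warm, ventilated, pressure-monitored rats. Pentobarbital already suppresses cardiac vagal tone, and the subdiaphragmatic cut spares the cardiac branches.

Expect similar areas at risk throughout, with infarcts of about 55% without limb occlusion, 35% with limb occlusion, 55% with occlusion plus cervical vagotomy, and 55% with occlusion plus subdiaphragmatic vagotomy.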